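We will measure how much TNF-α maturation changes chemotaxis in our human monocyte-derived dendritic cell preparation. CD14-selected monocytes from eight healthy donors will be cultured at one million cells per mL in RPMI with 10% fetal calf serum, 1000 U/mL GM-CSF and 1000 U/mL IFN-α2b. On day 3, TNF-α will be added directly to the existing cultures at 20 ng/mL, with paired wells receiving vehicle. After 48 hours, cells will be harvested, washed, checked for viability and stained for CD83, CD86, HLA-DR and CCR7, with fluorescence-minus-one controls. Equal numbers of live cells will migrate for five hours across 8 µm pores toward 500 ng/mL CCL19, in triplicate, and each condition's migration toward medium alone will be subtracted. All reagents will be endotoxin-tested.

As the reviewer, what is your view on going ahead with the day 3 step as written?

Adding TNF-α directly to the cultures means that it will act alongside whatever GM-CSF, IFN-α and secreted factors remain on day 3. That would complicate a claim about TNF-α acting alone. The stated aim, however, is to measure what it changes in this particular preparation, and the paired vehicle wells have the same background. Washing first would introduce cytokine withdrawal, handling and cell loss without bringing the experiment closer to that aim.

A more substantial question is whether the cells have room to respond. Monocytes differentiated with IFN-α can already be partly mature, with some CD83 and CCR7, so the controls may migrate toward CCL19 and the added effect of TNF-α may be modest. A modest difference would still be a valid answer here. The staining panel, with its fluorescence-minus-one controls, will show how mature the controls are and how much further the treated cells have moved. Day 3 is also a reasonable time to stimulate, since IFN-α drives differentiation quickly.

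Five days in the same medium could cost some viability, and TNF-α could alter survival. The applicants check viability and load equal numbers of live cells, so a simple difference in cell death is unlikely to pass for a difference in chemotaxis. Endotoxin could mature both arms and hide an effect, but reagent testing makes that unlikely. Washing at harvest limits cytokine carryover into the migration assay, and subtracting each condition's migration toward medium accounts for changes in baseline motility and passive passage through the pores. Donors will probably vary considerably, which the paired comparison across eight of them handles sensibly.

I cannot predict the size of the effect, but I am confident that this comparison measures the quantity the applicants have asked about. The dose and the 48-hour exposure are appropriate for maturation, and I recommend going ahead with the day 3 step as written.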